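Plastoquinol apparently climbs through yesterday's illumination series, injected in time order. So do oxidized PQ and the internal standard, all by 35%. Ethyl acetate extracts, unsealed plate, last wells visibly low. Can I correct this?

Yes, very probably. Divide each plastoquinol and PQ peak area by the internal standard area from the same injection, then apply your usual response factors. Ethyl acetate evaporated while the plate waited, and losing about 26% of the volume concentrates everything by 35%. The correction holds provided the standard went in beforehand and the peaks stayed within the linear range.

Since all three rose equally, expect the climb to disappear. Check by plotting quinol as a fraction of total PQ, which doesn't depend on volume. If that is flat, this series shows no detectable redox change with illumination.

The internal standard can't correct for quinol oxidizing in the open wells. The matching rises argue against much of that, but injection order and illumination time are confounded. If a small effect matters, reinject sealed, frozen reserves of early and late samples in mixed order, or repeat those points. Check any calibrants that shared the plate too.

Next time, use capped glass vials or a solvent-resistant seal, cool the autosampler to about 4 °C and randomize the order. Injecting a pooled extract every six to eight samples will reveal both evaporation and oxidation.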